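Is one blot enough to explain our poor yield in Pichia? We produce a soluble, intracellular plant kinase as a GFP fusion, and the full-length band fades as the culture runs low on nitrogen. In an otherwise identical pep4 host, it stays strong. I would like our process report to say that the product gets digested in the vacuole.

That blot shows only that the loss requires Pep4. Disabling vacuolar proteases might change nutrient signaling and thereby spare a protein that never enters the vacuole. How often this happens is unknown, so check your strains. Stain the vacuoles and see where the rescued fusion sits. In the normal host, look for vacuolar fluorescence and a Pep4-dependent GFP band near 27 kDa. Compare both hosts' bands with and without phosphatase, since altered phosphorylation suggests an upstream effect. Name the vacuole only if you see accumulation there and GFP release.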